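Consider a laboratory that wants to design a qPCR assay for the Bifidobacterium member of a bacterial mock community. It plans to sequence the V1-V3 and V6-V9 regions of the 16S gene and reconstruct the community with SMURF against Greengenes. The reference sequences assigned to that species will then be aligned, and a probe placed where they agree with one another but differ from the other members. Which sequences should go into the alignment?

Choose them only after comparing the joint candidate list with the list from each region alone. In a two-region mock community, joint reconstruction improves resolution on average, but roughly 40% of species are less well resolved than by their better region. A needlessly broad list can make a useful probe site look variable.

Run three reconstructions: V1-V3, V6-V9 and both together, holding the reads, reference collection and filters constant. In each, merge groups by species, discard species totaling under 0.1%, and renormalize. Collect the target's candidate sequences from all its groups, scale their weights p to sum to one, and calculate ambiguity as exp(−Σ p ln p). This gives the effective number of candidates. It does not show whether they are correct, so a shorter single-region list does not automatically replace the joint one.

Use the joint run for the community profile and record all three Bifidobacterium values with the assay design. Align the joint list unless a single region has lower ambiguity. In that case, retain both lists and settle the identity by Sanger sequencing before ordering the probe.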